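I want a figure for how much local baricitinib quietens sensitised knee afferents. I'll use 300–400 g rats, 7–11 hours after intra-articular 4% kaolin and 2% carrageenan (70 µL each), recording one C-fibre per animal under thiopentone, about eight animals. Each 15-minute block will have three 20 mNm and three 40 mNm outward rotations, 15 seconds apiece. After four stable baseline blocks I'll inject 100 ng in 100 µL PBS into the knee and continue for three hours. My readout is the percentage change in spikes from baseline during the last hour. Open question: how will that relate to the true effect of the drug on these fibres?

Comparing each fibre with its own baseline assumes that its response would otherwise have stayed level, so I would check the injection and the passage of time.

A volume of 100 µL is substantial for a rat knee, and it could raise pressure or dilute mediators. However, this joint is already swollen, the capsule relaxes under sustained stretch, and saline drains through inflamed synovium, helped by repeated rotation. Mediators are continually produced in the tissue around the nerve endings, and the injection washes nothing out. To distort your figure, these disturbances would have to shift firing by a sizeable fraction of the drug effect two to three hours later. They are much more likely to affect only the first block or two.

Drift could matter if inflammation were still building or already resolving. Kaolin and carrageenan sensitisation develops mainly over the first few hours and then persists, so your window should lie on the plateau. Four stable baseline blocks support that, and they also argue against progressive fatigue from the rotations.

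I would expect your last-hour percentage change to be a reasonable estimate of the true drug effect, with no large bias in either direction. It describes this single dose, roughly 2.7 µM in the syringe, at two to three hours, and need not be the maximum achievable effect. The total dose of about 0.3 µg/kg is too small for appreciable systemic action. Report the two torques separately. A PBS-only group would document the stability, but I would not expect it to change the figure much.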